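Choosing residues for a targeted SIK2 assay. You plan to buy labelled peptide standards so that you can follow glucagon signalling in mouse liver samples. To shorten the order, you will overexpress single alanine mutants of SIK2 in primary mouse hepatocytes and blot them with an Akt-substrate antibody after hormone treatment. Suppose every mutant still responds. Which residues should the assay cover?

Cause: The antibody detects several sites on overexpressed hepatocyte SIK2. Its glucagon-induced band survives single substitutions and disappears when three or four are combined, so trimming the order by these blots would exclude real sites.

Action: Keep all the tested residues under consideration. Compare treated and untreated SIK2 by mass spectrometry to find the responsive sites. Blot combined mutants beside wild type and the singles to identify a set that removes the induction. Check those sites on endogenous SIK2 with validated site-specific antibodies, and order standards for the ones that respond there.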